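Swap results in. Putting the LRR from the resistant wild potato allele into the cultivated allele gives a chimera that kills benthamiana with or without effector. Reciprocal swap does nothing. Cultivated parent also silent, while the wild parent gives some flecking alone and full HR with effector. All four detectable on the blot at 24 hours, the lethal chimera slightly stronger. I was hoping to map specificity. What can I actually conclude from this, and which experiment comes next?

You can conclude that the wild LRR in the cultivated backbone is autoactive, most likely because mismatched LRR and NB-ARC surfaces no longer hold the receptor off. Specificity remains unmapped. Constitutive death masks any recognition, and the silent reciprocal could be either blind to the effector or unable to signal. The blot rules out absent protein, although higher abundance may contribute, given that the wild parent already flecks.

Next, titrate the lethal chimera and wild parent at OD600 0.01, 0.03, 0.1 and 0.3, with effector or empty vector on the same leaf and total Agrobacterium constant. Score from 24 hours, ideally by ion leakage. If the effector reproducibly accelerates death while doing nothing alone, the wild LRR carries recognition into that backbone. No difference is inconclusive. Alongside, make the MHD aspartate-to-valine mutation in both silent constructs, since death would show that they can signal.

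If no dose separates the responses, move the junction so that the wild ARC2 travels with its LRR, or try the existing constructs in an infiltrable susceptible potato, where the background may be lower. If it is lower and your receptor is NRC-dependent, a mismatch with benthamiana's NRC helpers may be contributing, so try nrc2/3/4 knockout plants with a potato NRC that stays quiet with the receptor until effector is added.

For the mapping itself, put small blocks of cultivated residues into the wild parent, starting with predicted exposed positions in the C-terminal repeats. Then confirm any loss of recognition by showing that the corresponding wild residues confer it on the cultivated allele.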